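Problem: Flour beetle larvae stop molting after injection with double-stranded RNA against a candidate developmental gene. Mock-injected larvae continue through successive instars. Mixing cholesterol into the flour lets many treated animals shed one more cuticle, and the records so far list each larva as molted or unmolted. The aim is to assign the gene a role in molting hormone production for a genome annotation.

Cause: Partly silenced pathways can make more hormone when given more substrate, so one extra molt need not indicate faulty cholesterol supply.

Remedy: Feed vehicle, cholesterol, successive intermediates and ecdysone, and record each larva's furthest instar. Choose a stage at least two molts beyond arrest that ecdysone reaches efficiently, like L3 in flies. Compare the fractions reaching it as (precursor − vehicle)/(ecdysone − vehicle). Complete cholesterol rescue suggests transport, a sudden jump marks the last limiting step, and progressive improvement suggests general weakening. This reading comes from a few fly knockdowns, so verify it with beetle enzyme expression.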